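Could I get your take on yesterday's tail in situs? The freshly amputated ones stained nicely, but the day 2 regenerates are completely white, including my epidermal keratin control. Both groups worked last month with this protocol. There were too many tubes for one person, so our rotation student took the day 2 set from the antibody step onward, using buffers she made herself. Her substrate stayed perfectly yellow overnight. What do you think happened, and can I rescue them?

My best bet is that the detection step failed in the day 2 set, and they can very likely be rescued. Keratin is abundant and on the surface, so losing it rules out biology or poor penetration, and the two sets parted ways only at the antibody step.

I'd suspect the alkaline phosphatase buffer first, especially its pH. It should be 100 mM Tris pH 9.5, 50 mM MgCl2, 100 mM NaCl and 0.1% Tween. NBT/BCIP usually darkens a little overnight, so perfectly yellow fits a buffer far from pH 9.5, or BCIP being left out. Next comes antibody that was omitted, overdiluted or the wrong conjugate, such as anti-DIG-POD. Also check the antibody and wash buffers, since unadjusted maleic acid buffer is acidic enough to ruin the enzyme.

Check the pH of her buffers, then add 1 µl of anti-DIG-AP stock to about 200 µl of substrate made with her reagents, and likewise with yours. Both should darken within minutes. If only yours does, her substrate mix or AP buffer is at fault. If both do, look to the antibody step or washes. Any leftover diluted antibody can be tested in your good substrate too.

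Meanwhile, keep the tails in your own buffer at 4°C and don't postfix them. Wash a few keratin controls twice for 10 minutes in your AP buffer and add fresh substrate. If color appears within an hour or two, develop the rest. If not, wash in good MABT, reblock for an hour, repeat the antibody overnight at 4°C at your usual dilution, then wash and develop. The hybridized probe is stable and should still be there.

Should that fail too, start with fresh tails. Rescued ones are fine for expression patterns, but repeat both groups together before comparing intensity. I'd run the tube test with her, as it's an easy slip and she'll see the answer for herself.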